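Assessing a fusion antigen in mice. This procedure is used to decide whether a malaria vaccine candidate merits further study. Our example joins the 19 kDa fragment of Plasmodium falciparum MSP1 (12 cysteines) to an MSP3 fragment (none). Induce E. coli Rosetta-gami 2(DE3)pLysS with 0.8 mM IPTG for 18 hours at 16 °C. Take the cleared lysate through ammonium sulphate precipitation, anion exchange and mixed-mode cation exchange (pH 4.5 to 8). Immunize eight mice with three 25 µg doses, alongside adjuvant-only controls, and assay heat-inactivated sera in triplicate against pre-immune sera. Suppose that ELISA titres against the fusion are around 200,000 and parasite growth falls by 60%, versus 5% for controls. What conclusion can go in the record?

Record that the fusion is strongly immunogenic in mice, elicits antibodies that inhibit parasite growth in vitro, and merits further study.

Titres of around 200,000 show a strong response to the immunogen, but the growth assay carries the decision. Inhibition of 60% against 5% is a gap of 55 percentage points, well beyond ordinary variation among triplicates. The adjuvant-only and pre-immune sera account for nonspecific effects of mouse serum, and heat inactivation removes complement activity.

The natural question for this antigen is whether it folded correctly. The 12 cysteines of the MSP1 fragment form six disulphide bonds in two EGF-like domains, and inhibitory antibodies largely depend on that structure. Misfolded protein could give a high ELISA titre against itself, but would be expected to give little inhibition. Here, the host strain has an oxidizing cytoplasm that permits disulphide formation, and induction at 16 °C favours folding. More decisively, the sera act on live parasites, which display the native proteins. Antibodies to MSP3 work mainly with monocytes, so they are unlikely to account for this much direct inhibition alone. Any misfolded fraction has therefore not prevented a functional response.

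Enter the titres and inhibition values with the serum concentration and parasite strain used, and advance the candidate to the next stage of evaluation.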